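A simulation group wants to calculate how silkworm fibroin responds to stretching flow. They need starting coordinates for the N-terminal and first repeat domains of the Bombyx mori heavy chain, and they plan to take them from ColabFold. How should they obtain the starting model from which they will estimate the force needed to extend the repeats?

The calculated force depends on the starting fold, which depends on the alignment given to AlphaFold2. ColabFold's MMseqs2 barely aligns these repeats and yields coil, so simulating that coil would build in unsupported disorder.

It follows that the alignment must be rebuilt first. Search UniRef90, small BFD and MGnify with Jackhmmer, filtering at 50% minimum coverage and 20% minimum identity. Hundreds of times more sequences yield a consistent, low-confidence β-solenoid.

Treating that fold as real is the assumed step, since hits may share only composition. Simulate the solenoid, and report the force as conditional on an experimentally unconfirmed fold.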